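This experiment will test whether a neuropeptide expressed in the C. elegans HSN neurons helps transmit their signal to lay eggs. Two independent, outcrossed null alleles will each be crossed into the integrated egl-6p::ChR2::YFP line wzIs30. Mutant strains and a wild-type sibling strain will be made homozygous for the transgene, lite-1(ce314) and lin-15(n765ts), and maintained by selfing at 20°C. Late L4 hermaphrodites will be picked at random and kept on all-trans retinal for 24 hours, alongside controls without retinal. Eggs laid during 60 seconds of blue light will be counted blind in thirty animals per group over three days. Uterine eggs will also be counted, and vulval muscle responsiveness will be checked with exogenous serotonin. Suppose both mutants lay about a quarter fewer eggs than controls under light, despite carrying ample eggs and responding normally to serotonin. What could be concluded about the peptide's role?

Two independent, outcrossed nulls make an unrelated mutation an unlikely explanation. Ample uterine eggs rule out a shortage, and a normal serotonin response argues against a gross muscle defect. The lite-1 background and the controls without retinal address responses to blue light itself, while blind counting protects against my expectations.

All of that leaves open whether the light produces the same signal in each strain. It must be absorbed by enough channelrhodopsin, in an HSN that has developed properly and reached the vulval muscles, before any peptide release matters. Exogenous serotonin bypasses those steps. An animal with a weakly activated or miswired HSN would carry plenty of eggs, respond to serotonin and lay fewer eggs under light, exactly as these mutants do.

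Is such a difference plausible here? Integrated arrays like wzIs30 contain many copies, and their expression can diverge between lines maintained separately. Homozygosity also doubles the load of a membrane protein and makes any damage at the insertion site homozygous, either of which could disturb the neuron. Picking L4 animals at random avoids selection bias but includes any with defective HSNs. If an extra quarter of the mutant animals barely responded, that alone would produce my whole effect. Agreement between the alleles helps, but both are compared with one sibling strain, which could simply be the best responder. Thirty animals measure each strain more precisely without replicating its construction.

I would conclude that the mutant strains lay fewer eggs on stimulation, which suggests a contribution from the peptide but does not yet place it in transmission. I think a real contribution is more likely than not, though a deficit this modest is within reach of a transgene effect. Before claiming it, I would score HSN morphology and YFP brightness blind in the assayed animals, and repeat the comparison in fresh cross progeny carrying one copy of wzIs30, with the null and lite-1 still homozygous. A deficit that persisted with intact, equally bright neurons would support the peptide's role in carrying their signal.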